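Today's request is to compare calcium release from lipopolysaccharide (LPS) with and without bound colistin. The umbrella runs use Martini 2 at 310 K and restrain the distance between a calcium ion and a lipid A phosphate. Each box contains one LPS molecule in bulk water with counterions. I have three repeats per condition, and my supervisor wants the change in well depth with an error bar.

Calcium, colistin and Martini 2 make me think of headgroup freezing. That arises in LPS membranes, where stripping calcium from a patch can lock the crowded sugars, ions and water in place. Peptide shifts the onset, so the profiles end up comparing different states.

These boxes hold a single LPS molecule, though. There is no packed headgroup layer to lock up, so screening membrane patches for freezing doesn't apply, and the ordinary analysis will do.

I'll discard equilibration, confirm that neighbouring histograms overlap, and combine the windows with the weighted histogram analysis method. Since the coordinate is a radial distance r, I'll add 2RT ln r to remove the shell-volume contribution, then set each distant plateau to zero. Profiles from the first and second halves should agree, and I'll make sure colistin stayed bound.

Then I'll subtract the mean well depths and combine their standard errors in quadrature. If colistin makes the well shallower by clearly more than that uncertainty, I'll report that it weakens calcium binding at this site in this model.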